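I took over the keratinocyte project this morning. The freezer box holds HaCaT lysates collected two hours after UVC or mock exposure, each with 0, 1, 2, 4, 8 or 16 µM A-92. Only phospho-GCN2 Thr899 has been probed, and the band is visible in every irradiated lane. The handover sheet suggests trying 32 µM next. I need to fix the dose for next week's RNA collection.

I'll hold off on 32 µM. One of these doses may already work, since A-92 can spare Thr899 while shutting down eIF2α phosphorylation, and going higher could induce stress that contaminates my RNA results. Tomorrow I'll rerun all twelve lysates for phospho-Ser51 and total eIF2α. I want the lowest concentration where UVC no longer lifts their ratio above the mock vehicle value and the matching mock sample shows no rise. Other groups' findings are inconsistent, so I'll also check whether GCN2 siRNA mimics that dose in HaCaT cells.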